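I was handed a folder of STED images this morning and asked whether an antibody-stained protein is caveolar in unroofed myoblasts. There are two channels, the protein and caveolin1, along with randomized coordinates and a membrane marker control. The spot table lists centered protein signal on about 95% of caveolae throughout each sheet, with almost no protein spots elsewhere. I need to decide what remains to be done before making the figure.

Would I need clathrin as a third color? That matters when a minority of caveolae score positive, because protein on adjacent clathrin rims could explain them all. But such a protein would appear off-center, on only some caveolae, and at coats elsewhere. Mine is centered on nearly every caveola and scarcely appears anywhere else, so two colors will do.

I will compare occupancy within 75 nm against the existing controls and average about 100 spots for radial profiles. If those agree, I will call it caveolar, without claiming neck or bulb.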